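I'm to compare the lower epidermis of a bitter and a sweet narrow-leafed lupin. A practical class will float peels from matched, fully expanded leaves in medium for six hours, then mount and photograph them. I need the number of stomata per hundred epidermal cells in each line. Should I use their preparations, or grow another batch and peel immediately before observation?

These tissues will sit apart from the leaf for hours, and isolated material can change enough to misrepresent its origin. In this species, six hours in medium removes nearly all the epidermal alkaloids, for unknown reasons. If I were comparing production, the bitter line could look as inactive as the sweet one.

That loss will probably happen here, but it can only mislead me if my measurement depends on cell contents. I'm counting outlines formed by walls, laid down before peeling. Losing alkaloids cannot add or remove a stoma.

I'll use the class's preparations and count several fields per leaf.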